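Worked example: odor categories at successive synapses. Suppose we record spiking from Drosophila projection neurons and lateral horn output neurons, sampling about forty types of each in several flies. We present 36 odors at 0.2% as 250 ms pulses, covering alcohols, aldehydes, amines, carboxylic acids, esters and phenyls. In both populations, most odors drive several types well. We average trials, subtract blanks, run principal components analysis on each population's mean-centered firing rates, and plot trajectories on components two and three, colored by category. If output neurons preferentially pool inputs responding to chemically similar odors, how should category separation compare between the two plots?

A misleading comparison could survive clean blanks and repeatable trials if the projection itself hid the category information. Principal components are fitted separately to each population and ranked by variance, so components two and three need not represent the same features in both. If the first component carried category identity in one population, discarding it could reverse the apparent result.

That would require the largest source of variance to be a contrast between categories, as might happen if only one chemical class evoked strong responses. Here most odors drive several types well in both populations. The first component should therefore mainly capture the shared rise and fall of activity and overall response strength, leaving the next components to show differences in pattern. Predominantly same-sign loadings and similar time courses across categories would confirm this.

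A second possibility is that category structure lies in later components, since six classes can require five dimensions. This will probably leave some classes overlapping. However, pooling chemically similar inputs reinforces their shared variance while averaging away odor-specific differences, which moves category structure towards the leading components. It is therefore unlikely to reverse the comparison.

The lateral horn output plot should show clearer category separation, with trajectories of the same color travelling together and diverging from other colors, most visibly near the response peak. Projection neurons should show some grouping, because receptors already have chemical preferences, but more intermingling. This reflects existing information being reorganized so that category is easier to read out.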